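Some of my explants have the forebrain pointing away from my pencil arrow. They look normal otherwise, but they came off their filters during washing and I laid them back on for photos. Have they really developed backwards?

Almost certainly not. They most likely got turned around when you laid them back on. The arrow records the orientation of the explant only while it stays attached to that filter, and a small piece of floating tissue easily rotates, flips over or ends up on another filter.

There are a few quick ways to check:

- Compare the ones that stayed attached. If they all follow their arrows and only the detached ones disagree, handling is the explanation.
- Look at any photos taken before washing. Match an asymmetric outline, cut edge or dye mark to recover the original orientation.
- Check the anatomy. Forebrain, midbrain and hindbrain in the usual order, with any somites behind, show a normally organised axis, although that alone can't tell you which way it originally faced.

If you can't recover the orientation, record it as unknown for every explant that detached, including those that happen to match their arrows. You can still score them for morphology and marker expression, provided treatment groups weren't mixed in the wash.

Next time, put the reference on the tissue itself, with a small spot of DiI or carbon at the anterior edge. Use fixable CM-DiI if it has to survive processing, and add a nick on one side to reveal flips. Photograph each explant with its arrow at the start of culture and again before washing. Fixing them on the filter, one per well, and changing solutions gently down the wall will help them stay put.

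I'd only consider a real reversal if a marked explant that never detached formed its forebrain at the original posterior end.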